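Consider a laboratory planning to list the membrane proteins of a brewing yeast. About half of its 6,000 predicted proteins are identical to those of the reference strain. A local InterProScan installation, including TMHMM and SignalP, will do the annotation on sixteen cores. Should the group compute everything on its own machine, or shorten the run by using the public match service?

The faster route divides the inputs between two sources of answers. Borrowed results can replace computed ones only if both include the same analyses; otherwise, recognised inputs lose features that unfamiliar ones retain.

The proteins shared with the reference strain are in UniProt and would receive the borrowed results. Any omission would strip their helices, making membrane proteins seem concentrated among the brewing strain's variants.

This is a suspicion for a local installation, but the online service of about 2013 could omit helices for exact UniProt matches and restore them after one substitution. Licensing probably kept those predictions out of the stored data.

The group should compute everything, with precalculated lookup disabled. It should include an unchanged UniProt membrane protein, and confirm that TMHMM reports its helices before accepting any blank as a negative.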